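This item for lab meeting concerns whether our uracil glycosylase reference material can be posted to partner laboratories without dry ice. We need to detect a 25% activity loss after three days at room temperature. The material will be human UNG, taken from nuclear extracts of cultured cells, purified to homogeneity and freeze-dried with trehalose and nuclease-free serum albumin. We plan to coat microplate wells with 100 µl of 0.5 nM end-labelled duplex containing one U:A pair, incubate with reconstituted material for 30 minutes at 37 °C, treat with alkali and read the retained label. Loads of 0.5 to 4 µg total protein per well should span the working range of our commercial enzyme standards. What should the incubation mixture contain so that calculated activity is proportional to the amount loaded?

Does the mixture need anything special? Crude nuclear extract could contain nucleases and DNA-binding proteins that call for competitor DNA, but this UNG is homogeneous and its albumin is nuclease-free. UNG needs no magnesium, and alkali cleaves the abasic site, so I need no endonuclease.

Could the substrate run out? Each well holds at most 100 µl × 0.5 nM = 50 fmol. If the lowest load were all UNG, at roughly 35 kDa, it would supply 0.5 µg/35,000 g per mol = 14 pmol, or 140 nM, and would almost certainly exhaust it. However, much of the protein may be albumin.

Would that rescue the range? Assuming 0.1% UNG, or 0.14 nM, and a surface efficiency of 10⁷ per molar per second, the depletion exponent is 10⁷ × 0.14 × 10⁻⁹ × 1,800 seconds = 2.5. That leaves exp(−2.5), about 8%, of the substrate, whereas tenfold slower action leaves exp(−0.25), about 78%. My estimate therefore cannot settle the load, and the commercial standards' range transfers only if their activity per microgram is similar.

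Will label loss itself be proportional? With so little substrate I expect roughly exponential decay, so I would calculate activity as the negative logarithm of the fraction retained, after subtracting the uncleavable background. If fresh material leaves 40%, a 25% loss leaves 0.40^0.75, about 50%, which replicate wells should resolve.

What would I use, then? I would choose an ordinary buffer of 20 mM Tris-HCl at pH 7.5, 50 mM NaCl, 1 mM EDTA, 1 mM DTT and 0.1 mg/ml nuclease-free albumin, without carrier DNA. I am fairly confident this will give proportional activity below saturation, but unsure that 0.5 to 4 µg lies there. My one precaution is a wide serial dilution to find a load leaving about 40% of the label, at which three-quarters of that load reads as three-quarters of the activity.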